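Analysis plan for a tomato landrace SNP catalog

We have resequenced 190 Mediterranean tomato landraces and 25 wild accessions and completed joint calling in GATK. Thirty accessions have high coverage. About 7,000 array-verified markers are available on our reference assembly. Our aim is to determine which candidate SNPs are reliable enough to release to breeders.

Before variant quality score recalibration, we will exclude array markers whose records in our callset show QD < 2, FS > 60, MQ < 40 or SOR > 3. Only the remainder will serve as training and truth for scoring the raw calls. Otherwise, real but poorly sequenced markers would distort the model and force the 99.9% cutoff down among artifacts. Because the benefit has only indirect support, we will check whether SNPs gained by using the full list blur the population clusters seen in our high-coverage accessions.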